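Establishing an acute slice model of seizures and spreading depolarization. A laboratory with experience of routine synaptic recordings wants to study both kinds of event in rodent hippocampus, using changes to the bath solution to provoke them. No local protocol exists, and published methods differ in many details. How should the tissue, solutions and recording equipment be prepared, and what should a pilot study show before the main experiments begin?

Start with horizontal hippocampal-entorhinal slices, using magnesium-free ACSF for seizure-like events and a brief high-potassium challenge for spreading depolarization on demand. Cut 350 to 400 µm slices from rats or mice aged three to five weeks, preserving entorhinal connections because isolated hippocampus often produces only short bursts. Recover for 30 minutes at 34 °C, then at least an hour at room temperature.

Prepare three carbogenated solutions at pH 7.4 and about 300 mOsm:

- Standard ACSF contains (mM) 124 NaCl, 3 KCl, 1.25 NaH2PO4, 26 NaHCO3, 10 glucose, 2 CaCl2 and 1.3 MgSO4.
- For seizures, omit magnesium, raise KCl to 5 mM and allow 20 to 60 minutes. Use 50 to 100 µM 4-aminopyridine instead if yield is poor or normal NMDA receptor block matters.
- For spreading depolarization, raise KCl to 30 to 40 mM, replacing equimolar NaCl. Wash out at onset, usually within a few minutes, to limit injury.

An interface chamber at 33 to 34 °C and 2 mL/min is the most dependable. Submerged chambers suit imaging and rapid exchange, but need about 5 to 8 mL/min. To get both events in submerged slices from the magnesium-free solution alone, use mice and flow over both surfaces, which probably improves oxygenation. Submerged rat slices, even young ones, mostly give seizure-like events alone. Yields may vary between laboratories, so score both events for a full hour in your pilot.

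Record in CA3 and entorhinal cortex for seizures, or at two CA1 sites for potassium-evoked propagation. Spontaneous spreading depolarization usually starts in CA3 and may miss CA1. Use DC coupling, since routine high-pass filtering removes the slow shift, and allow at least 50 mV of input range. An agar bridge stabilizes the reference, and a run without tissue reveals solution-switching artifacts.

A pilot of roughly 15 slices from five animals should show the following:

- Evoked responses remain stable for 20 minutes before induction.
- About half or more of slices develop evolving discharges lasting over ten seconds, with a stable period long enough for treatment, since prolonged magnesium removal can produce continuous, drug-resistant bursting.
- Potassium produces a negative shift of roughly 5 to 30 mV (often smaller when submerged), traveling a few millimeters per minute, with loss and recovery of evoked responses.

Then fix the event definitions and exclusion criteria, and size the main study from the variation between animals.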